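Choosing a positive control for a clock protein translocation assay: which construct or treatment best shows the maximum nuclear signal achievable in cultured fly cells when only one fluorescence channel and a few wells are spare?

I would use your assay's own fluorescent protein or epitope tag fused to a strong nuclear localization signal, such as two or three copies of the SV40 NLS, in the same vector. Choose a version with a bulky partner such as beta-galactosidase, because a single GFP is small enough to leak back out and understate the maximum. It goes in its own wells, so it needs no extra channel.

Two wells are enough. Match the total DNA, induction and fixation to your samples, and expect strongly nuclear signal in nearly all expressing cells. Measure the background-subtracted nuclear to cytoplasmic ratio in 50 to 100 cells per well, locating nuclei by transmitted light if you have no DNA stain. These reporters are often very bright, and saturated nuclei give falsely low ratios, so start with about a fifth of your usual plasmid amount and make up the rest with empty vector.

Tagged Drosophila CLOCK is a good substitute if you already have it, since it is large and predominantly nuclear in S2 cells. If you want to know how far your own protein can go, treat wild-type PER plus TIM with about 10 to 20 nM leptomycin B for the last two to four hours, beside a vehicle well. This blocks CRM1-dependent export and needs no cloning, but it still relies on import, so it may fall short of the true ceiling. If PER and TIM enter poorly, try cotransfecting untagged, full-length importin alpha 1, which they need and which seems scarce in some S2 sublines.

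Give any remaining well to untreated wild type at a late time point, around eight to ten hours after induction. That is the fair benchmark for mutants, while the NLS reporter shows the best your cells and optics can deliver.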